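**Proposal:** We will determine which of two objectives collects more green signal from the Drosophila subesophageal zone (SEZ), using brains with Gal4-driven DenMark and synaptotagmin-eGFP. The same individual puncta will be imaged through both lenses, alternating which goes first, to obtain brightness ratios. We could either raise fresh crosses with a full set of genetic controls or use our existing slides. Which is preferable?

**Review:** Bleaching would ordinarily favor the first lens, but alternating the order balances it. I also paused over the reporter, because an expression system that is nominally off can still make visible product. This one can give aberrant green SEZ staining with unrelated drivers, probably independently of Gal4, and some of your puncta may well be of that kind.

That misleads only when the puncta are credited to particular neurons as output sites. You are comparing each spot with itself through two lenses, and its cell of origin is the same in both images. Identifying that cell could not change which objective collects more light. Use the existing slides and calculate the paired ratios as proposed.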